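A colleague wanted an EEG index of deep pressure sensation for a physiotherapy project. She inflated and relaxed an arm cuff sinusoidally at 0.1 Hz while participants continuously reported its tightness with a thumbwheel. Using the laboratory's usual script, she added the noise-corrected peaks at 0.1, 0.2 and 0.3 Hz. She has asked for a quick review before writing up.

Rescore using 0.1 Hz alone. Continuously rating such a slow stimulus can generate harmonics while scarcely changing the fundamental, so your total may include thumbwheel activity. First remove brief, repeating evoked responses identically from all trials. Then take trial-averaged log power at 0.1 Hz and subtract the mean of its two neighboring bins. Evidence is limited and may not carry over to pressure, so repeat the stimulation without rating. Include only harmonics that persist there, estimated from those runs. Until then, label the harmonics possibly task-related and the fundamental provisional.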